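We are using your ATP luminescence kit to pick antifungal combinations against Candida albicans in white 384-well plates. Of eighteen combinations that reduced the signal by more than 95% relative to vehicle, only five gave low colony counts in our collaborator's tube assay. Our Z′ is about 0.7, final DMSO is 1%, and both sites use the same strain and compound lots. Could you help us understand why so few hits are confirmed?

Most likely, many of your combinations inhibit growth without killing. The vehicle control multiplies so much that wells remaining at the starting inoculum can show over 95% less ATP. Stressed cells can also contain less ATP yet still form colonies. Your Z′ shows good control separation but cannot distinguish these outcomes.

Retest the eighteen with a time-zero measurement and an amphotericin B killing control, plating from parallel 384-well wells without lysis reagent. Counts near the inoculum indicate stasis, while a 3-log drop is fungicidal.

If counts approach those of the vehicle despite low luminescence, suspect luciferase inhibition or quenching. Add each combination to a fixed ATP concentration in cell-free medium and compare with vehicle. This takes under an hour, so do it first, and score any interfering combinations by colony count.

If your wells show killing but the tubes do not, the assay conditions differ. Match inoculum per ml, medium and exposure time, then examine aeration and plastic binding. For any fluconazole combinations, compare counts at both 24 and 72 hours, since survivors of early killing can sometimes regrow. Also check that both sites define a hit alike, since a 95% reduction is only 1.3 logs.

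For future screens aimed at killing, select wells that fall well below the time-zero ATP signal, then spot replicates onto drug-free agar before sending hits on. The other thirteen may still be useful inhibitory combinations.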